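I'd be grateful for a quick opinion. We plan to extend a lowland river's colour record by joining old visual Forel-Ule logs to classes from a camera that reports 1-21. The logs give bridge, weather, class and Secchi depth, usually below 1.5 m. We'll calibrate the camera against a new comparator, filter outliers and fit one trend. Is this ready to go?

Your calibration ties the camera to today's comparator, but leaves the span of the old one unknown. Splicing a narrower instrument to a wider one produces a rise wherever the true values exceed the old limit. A river that was always brown could thus appear to be browning, and your filter might remove the rare early readings that show otherwise.

I'd add one check, although this is only a suspicion carried over from coastal records. The old observers may have had the Forel set (1-11) without its Ule companion (12-21), and not said so. Before filtering, count each year's turbid samples reaching 12, and compare with full-scale years at the same bridge, season and Secchi depth. Almost none where you expect many probably indicates a cap. Leave out those periods completely, and fit from when high classes become consistent.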